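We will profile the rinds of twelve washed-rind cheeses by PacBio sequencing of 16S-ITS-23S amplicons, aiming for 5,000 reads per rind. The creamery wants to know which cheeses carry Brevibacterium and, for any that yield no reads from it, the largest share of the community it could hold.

Zero counts will not automatically receive a 3/N ceiling, where N is read depth. Long-amplicon profiling can miss an abundant genus while detecting it in other samples. Because this is sparsely documented and laboratories get differing results, we will first process a mock community containing Brevibacterium through our entire workflow in duplicate. If every member appears near its expected level twice, we will apply depth-based limits to the strains tested. Otherwise, we will report "not detected by this workflow", withholding any ceiling until targeted qPCR supports one.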